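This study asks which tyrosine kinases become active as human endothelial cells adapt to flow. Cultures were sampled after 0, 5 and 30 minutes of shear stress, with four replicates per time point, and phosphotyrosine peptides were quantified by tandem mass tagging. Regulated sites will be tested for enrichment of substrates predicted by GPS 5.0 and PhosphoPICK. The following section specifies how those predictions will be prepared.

Each predictor's stringency will be selected from measured substrate overlap. The strictest setting is an unsafe default: it should reduce overlap for PhosphoPICK, but moving GPS tyrosine models from a 15% to a 4% false-positive rate is expected to blur even distantly related kinases.

Selection. Both tools will score one reference proteome without filtering, and documented phosphotyrosines will be retained. At each tool's three stringencies, a kinase will be flagged if its Jaccard index with any other, meaning sites in both sets divided by sites in either, reaches 0.5. The setting giving the fewest flags with acceptable coverage will be used. Starting choices are 15% for GPS and medium or high for PhosphoPICK.

Diagnostics. Flagged pairs will be mapped onto kinase families. Concentration of top scores on heavily studied sites is only a hypothesis, so sites will be stratified by how many databases record them. Kinases per site at high stringency will be compared between neighbouring strata by Kolmogorov-Smirnov tests. Wherever tightening raises overlap, indices will be recomputed without the most connected sites.

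Reporting. Enrichment will be presented separately by predictor, with strongly overlapping kinases interpreted jointly.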